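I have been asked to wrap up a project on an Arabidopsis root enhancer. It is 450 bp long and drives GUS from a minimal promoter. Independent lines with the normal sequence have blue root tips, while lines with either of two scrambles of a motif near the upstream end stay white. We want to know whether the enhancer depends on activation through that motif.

Both scrambles might create local damage that disables an otherwise sufficient enhancer. I do not know whether plant enhancers do this, so I will truncate past the motif and its neighbors and compare with full-length lines.

White tips would support activation. Blue tips would send me to invert 50–80 bp around the motif, with and without a scramble. If both versions stain, disruption is favored. However, truncation might also remove an activator and its repressor together. Before rejecting activation, especially without rescue, I will mutate adjacent sites alone and with the scramble, watching for stronger or restored staining.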